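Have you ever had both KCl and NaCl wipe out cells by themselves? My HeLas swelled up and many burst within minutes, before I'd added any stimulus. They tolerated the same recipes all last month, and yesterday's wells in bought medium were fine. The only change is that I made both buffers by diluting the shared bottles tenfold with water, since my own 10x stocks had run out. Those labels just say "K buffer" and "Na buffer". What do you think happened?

My best bet is that the shared bottles were already 1x, so your dilution made them roughly 30 mOsm/kg. Swelling and bursting within minutes in both buffers is classic hypotonic lysis.

Check the leftovers and shared bottles on an osmometer, expecting about 280 to 310 for 1x, or compare their conductivity with PBS. Ask whoever made them for the recipe, too. If they're 1x and match yours, use them undiluted. If they really are 10x, suspect a dilution slip and remake the working buffers.

If nobody can vouch for the bottles, make fresh from your own recipe and label the concentration. Start with new cells, since the survivors have had an osmotic shock, and watch one spare well in each buffer for 15 minutes before committing the plate.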